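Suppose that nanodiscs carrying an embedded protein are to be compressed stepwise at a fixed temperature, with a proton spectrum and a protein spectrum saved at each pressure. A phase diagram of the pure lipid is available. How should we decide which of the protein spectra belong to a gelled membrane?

Acyl-chain protons give strong solution NMR signals in fluid lipid and weak ones in gel. For a gelled fraction g, the intensity is therefore approximately

I = (1 − g) × I(fluid) + g × I(gel).

As pressure drives g through the transition, I falls sigmoidally, with its inflection at the midpoint. An embedded protein can shift that midpoint upward by hundreds of bar, which a pure-lipid diagram cannot show. So start with your loaded discs fluid, measure I every 100 bar after 15-minute waits, and assign the spectra beyond their own sigmoidal drop to mostly gelled lipid.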